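Two isomers after dimethyl disulfide treatment might suggest two fatty compounds in a sample. Yet one suffices: with an acetate beside the double bond, the reagent mostly substitutes instead of adding, leaving sulfur at either of two positions. An analytical preparation can generate the variety that it reports.

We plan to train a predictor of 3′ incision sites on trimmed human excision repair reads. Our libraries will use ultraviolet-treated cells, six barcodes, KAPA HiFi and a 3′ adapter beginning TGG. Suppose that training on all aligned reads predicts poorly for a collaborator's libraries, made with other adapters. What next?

These data also pass through a reaction whose side products could be mistaken for starting material.

| Fatty chain | Library |
|---|---|
| Intended addition | Priming on the adapter |
| Susceptible acetate | TGG within an unligated fragment |
| Extra isomers | Extra apparent cut sites |

KAPA HiFi can amplify those fragments, probably by mispriming. Trimming removes their TGG, so the ends shift toward the lesion, and the model may learn the false rule "cut before TGG".

Before changing the model, retrieve each read's next three genomic bases, respecting strand. Look for TGG above chance at each length, especially 20–24 nucleotides. If it is enriched, exclude all TGG-followed reads and background examples. Screen the collaborator's reads for their own adapter's first bases, then retrain.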